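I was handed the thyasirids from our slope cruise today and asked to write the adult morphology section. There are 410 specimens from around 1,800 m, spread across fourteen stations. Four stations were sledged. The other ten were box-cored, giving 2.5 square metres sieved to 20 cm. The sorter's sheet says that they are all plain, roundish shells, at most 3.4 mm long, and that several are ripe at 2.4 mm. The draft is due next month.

If I simply write "adults small and rounded," I could be presenting an intermediate growth stage as the finished animal. Ripe gonads tell me that breeding has begun, but growth and reshaping may continue. Fourteen matching stations are less reassuring than they look, since the same equipment would overlook the same animals each time.

The job that matters most is finding a different kind of sample, so I will request loans today. I want old trawl catches from this slope whose logs mention plenty of mud. I will ask for all their thyasirids, since a big, angular specimen may have been filed as something else. If anyone saved our lower core layers, I will sieve those individually.

While waiting, I will make a table of lengths for each gear, alongside its bite, sieved depth and coverage. What does the absence of large shells from the cores tell me? Three divided by 2.5 square metres gives a 95% upper limit of about 1.2 per square metre. That leaves room for many animals, more if they cluster, and any number below 20 cm.

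Next I will line up the shells by size and graph their proportions against length. I should watch for sharper angles, a stronger lunule, sulcus and sculpture, and more lobed lateral pouches. Trends still running at 3.4 mm would mean I cannot call that shape final. Any big candidate must match in prodissoconch or DNA, because outline may change.

If substantial deep hauls contain nothing bigger, I can be fairly comfortable calling this a small species, as many are. If I cannot get any, I will put: "Examined shells reach 3.4 mm, and ripe animals occur at 2.4 mm. Ultimate size and shape are not established, as our samplers may have missed larger individuals."

I will not guess a true maximum. The field evidence is slight, and burial, rarity and patchiness remain untested as causes.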